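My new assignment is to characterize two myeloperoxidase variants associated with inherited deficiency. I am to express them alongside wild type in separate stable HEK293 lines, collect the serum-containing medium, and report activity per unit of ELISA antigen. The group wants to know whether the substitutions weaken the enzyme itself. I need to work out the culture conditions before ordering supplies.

What would a low ratio mean? It could be a weak variant, or a sound one damaged after release. Wild-type enzyme from HL60 and T47D is permanently inactivated by hydrogen peroxide in the medium, serum or not, yet still counts as antigen. Losses differ among lines, so normalizing to wild type won't reliably cancel them. Catalase protects in those cultures, but I have no such evidence for variants in HEK293.

I'll therefore grow each line for 48 hours with and without 0.5 µM catalase, refreshing both media daily, since harvest is too late to intervene. Every collection gets 50 nM catalase. I'll capture on anti-myeloperoxidase plates, wash so that catalase can't steal the assay's peroxide, and develop with TMB. Antigen gets separate wells, and purified enzyme calibrates both assays. Catalase medium, with and without a purified spike, will expose background and carryover.

If both conditions match the standard, plain medium stays. If both remain low, I'll test the catalase and raise the dose before blaming a mutation. If specific activity climbs, all three lines get catalase throughout.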